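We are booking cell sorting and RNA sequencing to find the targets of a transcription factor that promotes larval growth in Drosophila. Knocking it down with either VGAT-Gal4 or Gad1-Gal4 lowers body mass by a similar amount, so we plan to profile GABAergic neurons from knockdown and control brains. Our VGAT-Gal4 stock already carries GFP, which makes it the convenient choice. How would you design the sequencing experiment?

Settle which cells to sort before booking. In larvae, the usual VGAT-Gal4 and Gad1-Gal4 lines cover different populations, neither wholly GABA-positive. VGAT-Gal4 alone includes the insulin-producing cells (IPCs), which regulate growth. If those fourteen neurons cause its phenotype, their transcriptional response could be swamped in your sorted pool.

Stain both reporter patterns for Ilp2 and GABA, and test your hairpin with Ilp2-Gal4. Do so even if insulin signalling seems intact, because IPCs may also control size independently of it. Next, compare VGAT-Gal4 knockdown with and without Ilp2-LexA and LexAop-Gal80, using matched controls and separating the sexes. Check that GFP disappears from the IPCs, as incomplete protection can resemble a second site.

Let the outcome choose your sample. If mass recovers fully, sort IPCs and Gad1-Gal4 cells separately. If it recovers partly, also collect the remaining VGAT-Gal4 cells. If it does not recover, the IPC-subtracted population is a reasonable starting point.

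Then sequence independent biological replicates matched for sex and stage. Name the samples by driver, since GABA-negative neurons remain candidates.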